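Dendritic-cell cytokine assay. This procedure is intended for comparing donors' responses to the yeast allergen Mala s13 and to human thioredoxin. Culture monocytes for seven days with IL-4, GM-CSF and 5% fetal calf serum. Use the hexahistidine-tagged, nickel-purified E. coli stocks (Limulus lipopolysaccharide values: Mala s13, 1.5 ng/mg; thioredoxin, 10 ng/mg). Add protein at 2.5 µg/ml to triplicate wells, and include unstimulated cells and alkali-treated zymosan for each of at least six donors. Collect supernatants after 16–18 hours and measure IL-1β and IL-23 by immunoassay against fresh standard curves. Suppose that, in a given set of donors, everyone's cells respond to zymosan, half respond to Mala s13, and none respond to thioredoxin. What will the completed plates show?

Proteins made in E. coli raise the possibility that lipopolysaccharide drives the cytokine release, so the carried-over dose is the first thing to calculate. At 2.5 µg/ml of protein, Mala s13 contributes about 3.75 pg/ml and thioredoxin about 25 pg/ml, or roughly 0.04 and 0.25 endotoxin units per ml. Monocyte-derived dendritic cells in serum generally need roughly hundreds of pg/ml to ng/ml for substantial IL-23 release, and they secrete little IL-1β in response to lipopolysaccharide alone. The Mala s13 contamination is some tens to hundreds of times below that range.

The comparison also supplies its own check. Thioredoxin carries nearly seven times more lipopolysaccharide, so a response to the contaminant alone would appear in those wells first and most strongly. That is the opposite of the supposed pattern. A small cooperative effect with Mala s13 is not strictly excluded, but it is unlikely to matter at about 4 pg/ml and would still require activity from the protein.

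The dose and timing are otherwise reasonable. Both proteins are roughly 12–13 kDa, giving similar concentrations near 0.2 µM, and 16–18 hours allows both cytokines to accumulate without exhausting the medium at ordinary cell densities. Zymosan supernatants may exceed the top standard and need dilution, which would not alter who is scored as responding.

The plates should therefore show low or undetectable cytokines in unstimulated wells and clear zymosan responses in every donor, with IL-23 probably more prominent than IL-1β. Mala s13 should raise the cytokines above baseline in about half the donors, by varying amounts, and leave the rest near baseline. Thioredoxin wells should resemble unstimulated wells throughout. The difference can reasonably be attributed to the proteins.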